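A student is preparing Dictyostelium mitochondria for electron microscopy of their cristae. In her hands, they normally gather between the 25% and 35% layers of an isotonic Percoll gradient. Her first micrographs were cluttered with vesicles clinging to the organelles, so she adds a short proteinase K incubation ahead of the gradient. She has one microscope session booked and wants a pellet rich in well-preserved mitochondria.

**Question 1. Can she rely on her previous band position?**

No. Although digestion removes little protein, it may free the mitochondria from light vesicles that act as floats. Acanthamoeba mitochondria treated this way move down from 25%/35% to 35%/50% with both membranes intact. If hers behave similarly, harvesting by habit would leave most of them in the tube. That behavior is known from only one strain, and the float explanation is unproven. Dictyostelium mitochondria might move less or not at all, so she needs treated and untreated gradients side by side.

**Question 2. How should she carry out the preparation?**

She combines equal volumes of stock Percoll and double-strength buffer to obtain 50% Percoll in 0.28 M sucrose, then makes the other layers by dilution with isotonic buffer. Each tube receives 2 mL of 50% to catch denser organelles, followed by 2 mL of 35% and 4 mL of 25%.

After washing away inhibitors and reserving a control, she digests for 10 minutes at room temperature. Her titrated dose should cut surface proteins without reaching intermembrane-space proteins. She chills the sample, brings PMSF to 0.5 mM, adds two volumes of cold buffer with inhibitors, and pellets for 6 minutes at 12,000 g.

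She resuspends gently, loads both gradients, and runs a swinging-bucket rotor for 60 minutes at about 42,000 g and 4 °C. Using a needle through the wall, she takes about 2 mL from each interface separately. Each fraction gets 12 mL of isotonic buffer and a 10-minute spin at 15,000 g.

**Question 3. How does she judge the pellets?**

Position proves neither injury nor cleanliness, so she compares mitochondrial and contaminant markers before her session. In the micrographs, she inspects both membranes and estimates purity as mitochondrial area divided by the area of all cellular material.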